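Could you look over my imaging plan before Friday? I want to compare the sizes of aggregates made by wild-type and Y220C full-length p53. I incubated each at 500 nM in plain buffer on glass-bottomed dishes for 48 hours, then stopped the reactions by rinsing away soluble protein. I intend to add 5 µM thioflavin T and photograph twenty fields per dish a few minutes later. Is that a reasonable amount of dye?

Yes, go ahead with 5 µM. Thioflavin T becomes a concern when it is present while dilute p53 assembles, where 10 µM can suppress aggregation and about 1 µM is the sensible starting point. Your aggregates grew in plain buffer and are already finished, so the dye cannot have affected their formation. This is ordinary endpoint staining. Give every dish the same dye concentration, staining time and exposure, and include a dish of buffer and dye for background. Then measure particle areas with one detection threshold and compare the two distributions.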